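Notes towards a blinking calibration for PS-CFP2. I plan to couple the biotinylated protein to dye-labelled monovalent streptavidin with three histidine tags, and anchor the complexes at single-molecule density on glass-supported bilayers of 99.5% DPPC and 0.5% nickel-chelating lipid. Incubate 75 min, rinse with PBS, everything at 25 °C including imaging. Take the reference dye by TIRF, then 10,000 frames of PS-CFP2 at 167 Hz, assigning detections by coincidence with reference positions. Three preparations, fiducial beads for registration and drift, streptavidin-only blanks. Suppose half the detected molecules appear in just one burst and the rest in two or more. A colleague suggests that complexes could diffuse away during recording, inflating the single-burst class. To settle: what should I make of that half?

The deciding detail is the lipid. DPPC melts at about 41 °C, so at 25 °C the bilayer is some 16 degrees below its transition and in the gel phase. Adding 0.5% chelating lipid will not make it fluid, and incubation, rinsing and imaging all take place at the same temperature.

For diffusion to inflate the single-burst class, a complex would have to leave its coincidence radius, typically of the order of 100 nm, between bursts. The recording lasts 10,000/167, or about 60 seconds. On a fluid bilayer, with a diffusion coefficient of roughly 1 µm²/s, a complex would wander around 15 µm in that time, and the colleague would be right. Indeed, hardly any detections would match the earlier reference image. In a glass-supported gel, diffusion is many orders of magnitude slower, and a complex held by three histidine tags is effectively stationary for this purpose. That multivalent attachment also makes detachment within a minute unlikely, as does the very slow release of biotin from streptavidin. Movement of the whole sample is corrected by the fiducials.

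Diffusion therefore gives no reason to discount the single-burst class or change the design. Single-molecule density and monovalent streptavidin allow repeat bursts at a reference position to be assigned to one PS-CFP2, and the blanks show how often background would be counted.

I should take the result at face value: under this illumination and in this buffer, about half of the detected PS-CFP2 molecules give one burst, and half blink and return at least once. Counting bursts as molecules would overcount the detected population by at least 1.5-fold, or about twofold if the burst numbers are geometrically distributed. I will report the fraction with its spread across the three preparations, and use the full burst-count and dark-time distributions as the calibration for imaging under the same conditions.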